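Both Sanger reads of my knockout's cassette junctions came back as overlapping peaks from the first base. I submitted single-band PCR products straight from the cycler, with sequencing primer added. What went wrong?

Most likely, leftover PCR primers did it. An unpurified product still contains both, so sequencing runs from both ends at once and gives overlapping peaks from the start, even with a perfect single band. Unless you ordered cleanup, the facility probably didn't do any.

1. Clean up the remaining product with a spin column or beads. Alternatively, add 2 µL of ExoSAP-IT to 5 µL of product and incubate for 15 minutes at 37 °C, then 15 minutes at 80 °C.
2. Dilute to the facility's specification, typically about 10 to 40 ng per reaction for a product up to 1 kb. After enzymatic cleanup, quantify by gel or Qubit, since absorbance will read high.
3. Add just one primer per tube, at the concentration they request. It should sit about 100 bases from the junction, because the first 30 to 50 bases are usually poor.

If the cleaned product is still mixed from the start, check that the primer has only one binding site, particularly if the cassette has repeated FRT or loxP sites. Then try a nested sequencing primer, which also gets around a second product hiding in the band. A read that starts clean and turns mixed at the junction suggests more than one allele, so re-isolate the clone or clone the amplicon.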